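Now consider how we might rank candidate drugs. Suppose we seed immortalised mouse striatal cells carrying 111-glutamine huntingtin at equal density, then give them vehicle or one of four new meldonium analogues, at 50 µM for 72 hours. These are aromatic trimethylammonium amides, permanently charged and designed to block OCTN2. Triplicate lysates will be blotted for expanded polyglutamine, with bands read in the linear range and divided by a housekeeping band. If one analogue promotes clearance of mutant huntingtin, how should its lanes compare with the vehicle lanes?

I'd start with what the band represents. These cells make full-length mutant huntingtin, roughly 350 kDa, which an antibody against expanded polyglutamine detects. Faster removal with unchanged synthesis lowers its steady-state level, and three days should allow appreciable turnover.

Could aggregation reverse that logic? In cells overexpressing short huntingtin fragments, much of the protein can become insoluble, so dissolving aggregates might strengthen the soluble band. But this line expresses the full-length protein at about endogenous levels and forms few inclusions in ordinary culture. A hidden pool would have to rival the soluble one to reverse the result, which seems unlikely.

I also wonder whether 50 µM for three days could simply make the cells sick. Greasy cations can damage membranes or accumulate in mitochondria, but that generally takes a long hydrophobic tail or a delocalised charge. Small trimethylammonium amides should cross membranes poorly, and partial carnitine depletion should be tolerable in glucose-rich medium. Modest cell loss would also largely cancel against the housekeeping band. Misleading me would take enough injury to cleave huntingtin preferentially, which would probably show as detached cells and poor protein yield at harvest.

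So I expect the active analogue's lanes to show a weaker mutant huntingtin band than the vehicle lanes, with similar housekeeping bands and therefore a lower normalised ratio. I'd rank the analogues by that reduction, then follow the best with a turnover measurement, since reduced synthesis would also weaken the band.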